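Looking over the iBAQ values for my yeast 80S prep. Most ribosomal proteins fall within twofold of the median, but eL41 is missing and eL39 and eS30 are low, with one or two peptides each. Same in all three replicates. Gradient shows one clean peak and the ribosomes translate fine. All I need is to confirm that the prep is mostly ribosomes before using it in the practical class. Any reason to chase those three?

No, those three are just the ones you'd expect to be missing or low. All are tiny and rich in lysine and arginine, so trypsin cuts them mostly into pieces too short to identify. Yeast eL41 is only 25 residues long and is routinely missed, while eL39 and eS30 give so few usable peptides that their iBAQ values are unreliable. With one clean peak and good translation, there's no reason to suspect a real deficit.

To put a number on purity from the data you already have:

- Remove decoys and handling contaminants such as keratin and trypsin.
- Divide the summed ribosomal protein iBAQ by the total iBAQ for an approximate molar fraction. Multiply each value by molecular weight first if you want the share of protein mass.
- Glance at the most abundant remaining proteins. Stm1, translation factors and Ssb are normal passengers, and Asc1 should be counted as ribosomal.

If ribosomal proteins dominate that total, you're done. Freeze single-use aliquots at minus 80 °C and use them for the class.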